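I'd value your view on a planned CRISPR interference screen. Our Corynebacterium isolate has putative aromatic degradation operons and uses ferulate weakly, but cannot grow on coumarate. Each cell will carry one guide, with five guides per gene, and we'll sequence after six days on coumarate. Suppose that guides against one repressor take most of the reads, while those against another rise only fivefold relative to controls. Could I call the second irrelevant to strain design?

I wouldn't. You would be judging perturbations one at a time, by their share of a largely dormant culture. Under those circumstances the first lineage to move at all can swamp the rest, and a change that pays off mainly in company looks trivial.

Your dominant guides might therefore mark only a sluggish grower, while the fivefold gene holds back the remaining steps. By writing it off you could end up with a poor strain and blame missing enzymes. Transposon screens can mislead in this way, probably because two repressors divide a pathway between them. Only one pair supports that, and knockdowns are not deletions, so treat it as a possibility to check.

The second repressor may be needed even if removing it alone gives no growth. Repeat the screen on ferulate and glucose, and see whether its guides rise strongly on ferulate only. Also inspect the adjacent operons for enzymes that would complement the first repressor's targets, especially ones whose guides are depleted. If that evidence supports it, construct both in-frame single deletions and the double as one batch. Grow them beside the wild type, in replicate, on each aromatic as sole carbon source. You can drop the second gene if the first deletion equals the double in lag, rate and final density.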